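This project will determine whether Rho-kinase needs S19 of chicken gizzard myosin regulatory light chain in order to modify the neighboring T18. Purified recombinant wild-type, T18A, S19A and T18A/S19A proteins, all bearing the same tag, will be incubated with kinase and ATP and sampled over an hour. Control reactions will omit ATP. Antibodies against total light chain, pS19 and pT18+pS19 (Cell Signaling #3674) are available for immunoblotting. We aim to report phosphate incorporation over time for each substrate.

Primary measurement. Phosphate number will be assigned by mobility on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before blotting, gels will be washed in transfer buffer containing 2 mM EDTA for 30 minutes and in plain transfer buffer for 15. With total-light-chain band densities D0, D1 and D2 from bottom to top, phosphates per molecule equal (D1 + 2 × D2)/(D0 + D1 + D2).

Rationale. Reactivity with #3674 will not be counted as two phosphates, because S19A modified at T18 alone also reacts on blots. Conventional gels cannot distinguish those forms. We anticipate signal from wild type and S19A, and none from T18A or T18A/S19A.

Controls. Parallel membranes will receive each phospho-antibody. Phosphorylated S19A should occupy the middle position and lack pS19 reactivity. The double mutant and ATP-free reactions should remain unshifted.

Limits. The expected pattern comes from porcine endothelial cells, so these controls will test it for purified chicken protein, without assuming any band intensity. Selectivity seen in native extracts or immunofluorescence will not count as validation for these substrates.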